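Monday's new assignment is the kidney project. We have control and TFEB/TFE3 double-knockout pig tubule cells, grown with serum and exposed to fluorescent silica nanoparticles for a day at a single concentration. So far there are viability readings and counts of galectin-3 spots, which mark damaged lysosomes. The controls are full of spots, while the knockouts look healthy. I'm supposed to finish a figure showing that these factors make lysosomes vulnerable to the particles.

A spot appears only after particles enter a cell, reach a lysosome and damage it. My healthy knockouts could have sturdy lysosomes or nearly empty ones. Feeding doesn't rule out the latter, since fed fibroblasts lacking both factors can collect less dextran and show no measurable cholesterol gain from liposomes. That evidence is thin and labs disagree, so I need to test these tubule cells myself.

Above all, I need to compare cells containing equal amounts of silica.

1. I'll cross several concentrations with several times, with matched vehicle, going higher for the knockout. Early samples will help separate entry from retention.
2. I'll wash thoroughly and quantify the particle label in lysates. Load is treated signal per milligram of protein minus vehicle signal per milligram. Confocal sections must show particles in lysosomes, since silica can stick to surfaces.
3. Alongside, I'll give a brief pulse of dextran carrying a pH-insensitive dye. The knockouts may be dim, so my shared settings must keep them above background without saturating controls.
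4. I'll pick concentration pairs giving equal low, medium and high loads. Duration stays fixed if possible, because damage develops with time. I'll check vehicle toxicity throughout and keep the original equal-dose arm.
5. In the real run I'll measure load again, then fit spots = genotype + load + genotype × load over the common range. If the curves coincide, delivery probably explains the protection. If the knockout curve lies lower, the factors probably matter after entry.
6. If there's no common range, I'll write "unresolved" and try another delivery route, or load cells before acutely depleting the factors.
7. I'll look for nuclear TFEB/TFE3 and target induction in treated controls. Finding neither would weaken the case that they mediate the response. Adding the genes back can't settle it, since that might just restore uptake.

The figure's title can wait until I have the loads.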